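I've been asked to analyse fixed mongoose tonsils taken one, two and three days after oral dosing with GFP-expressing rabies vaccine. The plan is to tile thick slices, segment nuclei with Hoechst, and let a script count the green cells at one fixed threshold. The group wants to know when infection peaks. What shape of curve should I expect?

The script will treat a proxy as equally visible at every stage. But if a proxy wanes before the state it marks has ended, late observations come out low and the apparent peak slides earlier.

My proxy is GFP, and foxes give me reason to doubt it. Their tonsils show matching GFP and nucleoprotein on day 1, then some heavily stained cells without fluorescence from day 2, probably because nucleoprotein is more stable. So I might get an early peak and a false decline, though I can't assume that in mongooses.

To find out, I'll add anti-nucleoprotein with a red secondary on all three days, thresholded against unvaccinated and secondary-only slices. The script should select cells by cytoplasmic red and only then measure green. If red-only cells become a larger share with time, nucleoprotein will define infection, and I'll read the peak from that curve.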